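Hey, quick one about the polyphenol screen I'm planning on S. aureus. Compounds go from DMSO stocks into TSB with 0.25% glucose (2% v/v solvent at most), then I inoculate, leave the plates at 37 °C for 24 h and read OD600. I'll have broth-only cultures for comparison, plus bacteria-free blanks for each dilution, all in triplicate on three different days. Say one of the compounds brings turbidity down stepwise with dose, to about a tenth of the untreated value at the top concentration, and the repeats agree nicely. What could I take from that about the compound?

The size of the effect is the useful starting point. S. aureus doubles roughly every half hour in rich broth, so untreated wells should plateau within about 8–12 hours, as nutrients or oxygen run short and acid accumulates from the 14 mM glucose. A mildly slowed culture has the rest of the day to catch up. Remaining at a tenth of the control after 24 hours requires substantial inhibition.

DMSO is one candidate, since it may rise with dose and the broth-only wells contain none. However, 2% is roughly 0.3 M, which S. aureus generally tolerates with little or modest loss of final density. Suppression by 90% would typically need something nearer 10% or more. Solvent could shift the curve slightly but is very unlikely to explain it, and a 2% DMSO well would measure its share.

The optical reading is the other concern. Polyphenols can brown or precipitate, but that adds signal, which the matched blanks largely remove. Glucose also encourages biofilm and clumping, yet attached or settled cells mostly remain in a plate reader's vertical beam. A tenfold drop from redistribution alone would need conspicuous clumps. Meanwhile, OD600 underestimates dense cultures, which would tend to understate the inhibition.

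The reasonable conclusion is that the compound inhibits S. aureus growth in a dose-dependent way under these conditions, reducing 24-hour turbidity by about 90% at the top concentration. Distinguishing killing from growth arrest would take viable counts, and that concentration is an MIC only if the wells show no visible growth.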